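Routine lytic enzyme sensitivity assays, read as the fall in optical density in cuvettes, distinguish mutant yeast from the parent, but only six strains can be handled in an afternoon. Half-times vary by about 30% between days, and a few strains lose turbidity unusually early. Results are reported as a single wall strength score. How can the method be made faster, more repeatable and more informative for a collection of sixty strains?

Move the assay to a 96-well plate reader and replace the single score with a few curve measurements. Sixty strains fit on three plates with duplicate enzyme wells, a no-enzyme well each, and the parent and a known sensitive mutant on every plate. Repeat on three days with shuffled positions.

Much of the variation probably comes from growth phase and enzyme activity. Harvest at an OD600 of 0.5 to 0.8 and use single-use aliquots from one enzyme batch. Run 200 µL per well at matched density in 10 mM Tris, pH 7.5, at 30°C, shaking before reads every two minutes for 90 minutes. Titrate Zymolyase, trying 0.1 to 3 units per mL, for a parent half-time near 30 minutes, and add it by multichannel.

The no-enzyme wells should explain the early drops. A fall there means settling, clumping or spontaneous lysis, which a microscope will distinguish. Disperse flocculent strains with EDTA in the shared buffer. For fragile ones, digest in 1 M sorbitol and dilute timed samples into water, alongside the parent.

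Report lag, maximum rate, final fractional loss and half-time relative to the same-plate parent, with variation between days. Call the result lytic enzyme sensitivity, since it reflects mannoprotein permeability as well as glucan structure. Retesting hits after DTT pretreatment helps separate these, because differences in the outer layer should shrink. Flag unusually slow digestion too, as it can reflect a defective wall that has been remodelled or a sound one fortified against high turgor. If such a strain also needs sorbitol to survive heat, measure its intracellular glycerol before calling it a wall mutant.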